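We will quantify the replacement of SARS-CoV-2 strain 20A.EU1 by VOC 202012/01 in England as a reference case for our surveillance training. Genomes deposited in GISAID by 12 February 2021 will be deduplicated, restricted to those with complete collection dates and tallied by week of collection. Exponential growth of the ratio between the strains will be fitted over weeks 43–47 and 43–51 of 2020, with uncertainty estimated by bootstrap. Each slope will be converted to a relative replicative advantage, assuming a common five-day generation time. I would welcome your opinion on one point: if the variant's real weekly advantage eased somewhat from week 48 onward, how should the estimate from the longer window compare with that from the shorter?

Let's plot the log of the variant-to-20A.EU1 ratio against week. Its slope is the log of the weekly advantage, so easing from week 48 bends the line downward. The short fit sees only the steep section, while the long fit blends both. With equal weighting, we land about halfway between the two slopes.

Now we ask whether the later samples differ in some other way. Genomes arrive late, but week 51 ended on 20 December, nearly eight weeks before our cutoff, so most should be present. Any shortfall affecting both strains equally cancels in the ratio, as does a constant preference for one strain. We would need a preference that changes over time. For illustration, if the weekly advantage fell from 2.2 to 1.8, hiding that would require variant over-representation to build to about twofold by week 51. Deposition delay is unlikely to do that.

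We should also consider where the genomes came from. The variant was concentrated in London and the South East, so shifting regional coverage, or targeted sequencing after the December alarm, would not cancel. However, most sequencing was broad surveillance, and the alarm affects mainly the end of our window. This could alter the size of the gap, and regional fits would show it, but a reversal is unlikely.

We should therefore expect the weeks 43–51 estimate to be somewhat lower than the weeks 43–47 estimate, while still clearly above one and above the true late-period advantage. In our illustration, the weekly estimates would be about 2.0 and 2.2 respectively. Raising each to the power 5/7 gives about 1.6 and 1.8 per generation, so the common generation time preserves their order. The longer window will probably have the tighter bootstrap interval because early variant counts are small, and the intervals may overlap, but its estimate is an average over a changing advantage.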